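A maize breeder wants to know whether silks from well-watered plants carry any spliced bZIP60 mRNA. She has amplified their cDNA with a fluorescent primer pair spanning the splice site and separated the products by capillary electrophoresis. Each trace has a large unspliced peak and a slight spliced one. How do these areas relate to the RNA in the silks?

Spliced-size product has two possible sources: spliced RNA and unspliced template miscopied, probably at its double hairpin. Suppose a fraction p is truly spliced and a fraction b of the remainder yields the artifact. The observed molar fraction is f = p + b(1 − p), so p = (f − b) / (1 − b).

Genomic DNA has p = 0, so amplifying a matched amount alongside gives b. Measure it, since Arabidopsis experience may not transfer to maize. If the unspliced peak saturates, f is inflated; instead report copies from a spliced RNA standard curve, minus the genomic background.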